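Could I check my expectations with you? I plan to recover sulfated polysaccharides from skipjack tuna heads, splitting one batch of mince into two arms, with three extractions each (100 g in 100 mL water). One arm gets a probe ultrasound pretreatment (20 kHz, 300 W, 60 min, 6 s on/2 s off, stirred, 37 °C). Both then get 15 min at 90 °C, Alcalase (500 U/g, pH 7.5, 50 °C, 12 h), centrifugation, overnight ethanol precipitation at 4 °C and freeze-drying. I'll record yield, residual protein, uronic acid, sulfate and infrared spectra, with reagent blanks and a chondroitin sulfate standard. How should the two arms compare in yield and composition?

The polysaccharide starts mostly as chondroitin sulfate and related chains attached to protein in cartilage and connective tissue. Ultrasound breaks up that matrix, heating denatures the protein, and Alcalase frees the chains. Whatever remains in undigested fragments leaves with the centrifuge pellet, so better access should improve recovery, although 12 hours of digestion will let the control partly catch up.

Cavitation could also alter the chains through shear and radicals. To misrepresent their composition, it would have to remove an appreciable fraction of the sulfate or carboxyl groups. At 20 kHz the effects are mainly mechanical, and the modest radical output meets a thick slurry of protein and lipid that scavenges it. Sulfate esters are also stable near neutral pH at 37 °C, provided your cooling holds that temperature. Some chain shortening is plausible, but extensive desulfation is unlikely. Chains would have to become quite short oligosaccharides to escape an adequate ethanol precipitation, which is also unlikely here.

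At the final step, ethanol brings down some peptides, nucleic acid and salts too, and sonication could release more of these. That could account for part of a small gain in dry weight. Your protein and uronic acid measurements let you judge this, especially if you calculate total uronic acid recovered per 100 g of mince.

I would expect a modestly higher yield with ultrasound and broadly the same kind of polysaccharide in both arms. Sulfate, uronic acid and protein percentages may shift somewhat with purity, while the sulfate to uronic acid ratio should stay similar. Both spectra should show the same main bands, including sulfate near 1,240 cm⁻¹ and overlapping carboxylate and amide bands around 1,600 to 1,650 cm⁻¹. The comparison is sound as planned, though these measurements will not establish whether chain length is preserved.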